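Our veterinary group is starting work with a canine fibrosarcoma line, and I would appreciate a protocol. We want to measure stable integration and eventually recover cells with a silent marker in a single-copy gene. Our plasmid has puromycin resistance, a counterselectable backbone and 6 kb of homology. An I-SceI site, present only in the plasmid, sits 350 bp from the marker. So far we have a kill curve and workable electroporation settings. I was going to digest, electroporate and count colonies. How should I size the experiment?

First test whether the donor should be cut before or after delivery. In human fibrosarcoma cells, pre-cutting can lose about two thirds of resistant colonies and compromise targeting, possibly because linear DNA is degraded. The evidence is narrow, and linearization helps in many systems, so your dog cells need their own pilot.

1. Move the I-SceI site about 1 kb from the silent marker, leaving homology on both sides. Edits within a few hundred bases are often lost, although the best spacing is uncertain.

2. Electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. A few micrograms of I-SceI messenger RNA is an alternative that avoids integrating the expression plasmid.

3. In parallel, deliver pre-cut donor and uncut donor without nuclease. Equalize total DNA with empty vector so that a carrier effect cannot masquerade as a benefit of cleavage.

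4. Select at several densities. For each condition, also plate about 500 cells without drug. The fraction forming colonies is the plating efficiency.

5. Calculate integration frequency as resistant colonies / (cells plated × plating efficiency).

6. Calculate dishes as desired colonies / (integration frequency × viable cells per dish). Until you have counts, allow roughly 100 colonies per 100,000 viable cells for intracellular cleavage, and three times as many cells for pre-cut donor.

7. For marked clones, divide again by the targeted and retention fractions. Placeholders of one per thousand and two thirds imply about 15 dishes per clone with intracellular cleavage. Replace them with your own values, and do not assume they hold for pre-cut DNA.

8. Amplify both junctions, since a donor can copy one flank and then integrate elsewhere. Confirm that the unmodified locus product has disappeared, and sequence the marker.

9. Correct targeting leaves a duplication, so counterselect for backbone loss and sequence once more.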